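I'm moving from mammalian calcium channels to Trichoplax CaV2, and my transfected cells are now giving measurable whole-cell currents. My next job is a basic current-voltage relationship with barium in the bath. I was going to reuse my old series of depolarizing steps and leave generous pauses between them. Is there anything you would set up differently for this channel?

Yes, edit every sweep so that it goes from -100 mV to -200 mV for 50 ms and then straight into the test step. Without that prepulse, this channel's barium responses become progressively weaker, leaving the later part of your curve too low. Generous pauses won't protect you, as even a minute at -100 mV fails to stop the weakening. With the prepulse in place, start at 30 s between sweeps, make sure that repeated steps to +10 mV give matching peaks, and watch for leak from a stressed seal.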